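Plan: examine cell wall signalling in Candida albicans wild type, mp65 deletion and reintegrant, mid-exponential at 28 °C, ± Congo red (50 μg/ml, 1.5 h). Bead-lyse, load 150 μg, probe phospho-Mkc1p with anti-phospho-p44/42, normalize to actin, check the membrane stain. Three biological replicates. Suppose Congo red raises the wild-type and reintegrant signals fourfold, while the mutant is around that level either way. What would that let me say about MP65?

Your final number depends on how much Mkc1p the cells make, what fraction is phosphorylated, and how much of that reaches the blot intact. Starting in the cell, actin and the membrane stain control for loading but not for Mkc1p abundance, so the mutant could simply contain more kinase. To explain your result alone, though, that would require about four times as much protein at an unchanged phosphorylated fraction. Wall stress can raise expression of pathway components, but this kinase is controlled mainly by phosphorylation, and extra protein would more likely be a modest contribution accompanying activation. It also would not readily explain why Congo red produces no further rise.

During harvest and lysis, phosphate can be lost to phosphatases, handling can trigger signalling, and protein can stay behind in unbroken cells. A weaker mutant wall might break more easily, but that releases actin along with Mkc1p, so the difference largely cancels. With rapid, cold processing and phosphatase inhibitors, a selective fourfold artefact is unlikely, and the induction in both control strains shows that the procedure preserves real differences.

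On the membrane, the antibody also recognizes phosphorylated Cek1p, but that runs at roughly 49 kDa against roughly 59 kDa for Mkc1p, so you can quantify them separately. Just keep the exposure in the linear range, since you are interpreting a plateau.

You could say that losing MP65 raises basal phospho-Mkc1p to about the level of Congo red-stressed wild type, with no further increase under this treatment, and that reintegration restores normal behaviour. That supports constitutive activation of the cell integrity pathway and a role for MP65 in maintaining the wall. It does not show that Mp65p directly regulates the kinase or senses Congo red. You would need total Mkc1p only to claim a specific change in the phosphorylated fraction.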